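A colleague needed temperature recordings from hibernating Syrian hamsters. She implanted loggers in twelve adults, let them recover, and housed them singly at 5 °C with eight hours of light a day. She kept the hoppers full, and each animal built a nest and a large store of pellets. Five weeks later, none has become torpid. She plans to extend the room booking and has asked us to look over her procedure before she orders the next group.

The full hoppers are the likely reason for the wait. Syrian hamsters eat between bouts, so a large store looks helpful, but they are facultative hibernators and respond strongly to scarcity. Well fed, they take around three months to start. Reducing food after cold acclimation brings that down to about one.

She should first confirm that her approval explicitly covers food restriction in the cold, because an animal that fails to arouse can die. Limits on weight loss and bout length, at which animals are rewarmed and refed, should be agreed beforehand. The next group can then proceed as follows.

1. Keep the same housing for days 0–20, with normal feeding, and supply water throughout. Do not shorten this stage. Brown fat probably needs the time to develop, and hurried animals may enter torpor without continuing to cycle.
2. Aim for 115–135 g on day 21, using about 8–10 g of food daily, adjusted individually, if weight needs controlling. Hamsters over 140 g often hibernate poorly.
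3. Remove the stores, leaving the nests intact. Give 10 g on day 21, 5 g on day 22 and 3 g daily afterwards. Expect onset around day 31 in both sexes.
4. Log core temperature at least every 90 minutes. Score entry and sustained cycling separately, counting a cycle only when deep torpor ends in spontaneous rewarming.
5. Watch each torpid animal's breathing for about five minutes daily, and call the veterinarian immediately if none is detectable.

The timings come from one laboratory, and it is unclear whether the ration means chow or sunflower kernels, which supply about 11 and 17 kcal per 3 g. She should pilot one food and judge weight loss, onset and arousals. The schedule would be unsuitable if underfeeding confounded her recordings or she wanted to study spontaneous onset.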